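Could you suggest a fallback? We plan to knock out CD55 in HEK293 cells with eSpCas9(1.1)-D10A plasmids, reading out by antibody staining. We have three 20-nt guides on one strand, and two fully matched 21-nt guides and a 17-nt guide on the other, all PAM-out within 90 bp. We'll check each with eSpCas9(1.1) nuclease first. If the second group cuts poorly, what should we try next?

Notice that your check has a condition for success that your experiment doesn't share. A negative then can't distinguish a useless candidate from one that merely misses that condition. Sensor builders face this with DNA strands that bind cortisol but give no electrical signal, probably because they bind without changing shape.

For you, the added condition is that one guide must deliver a complete double-strand break. In a pair it only has to nick, and a strong partner may help, although the explanation is unsettled. You could end up replacing three serviceable guides.

Guides that are weak with this nuclease, including 21-nt and 17-nt ones, can work well with its nickase, so keep them and go straight to all nine pairs. Use three independent transfections, with each guide alone and a non-targeting control, holding total DNA constant. Compare knockout around day 10, corrected for background and transfection. Rescue isn't guaranteed, so if all nine disappoint, try ordinary D10A or Sniper D10A, which tolerates truncation better, before redesigning.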